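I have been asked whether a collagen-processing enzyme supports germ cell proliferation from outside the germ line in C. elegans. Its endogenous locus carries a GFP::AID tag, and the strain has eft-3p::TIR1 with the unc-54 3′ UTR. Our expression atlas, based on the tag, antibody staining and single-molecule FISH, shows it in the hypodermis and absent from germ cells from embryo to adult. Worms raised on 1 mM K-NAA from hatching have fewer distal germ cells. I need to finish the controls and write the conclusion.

My first thought is whether the driver could mislead me. Although eft-3p::TIR1 was built for the soma, it can strongly degrade a tagged protein in germ cells during long auxin treatment, probably through weak germline TIR1 expression. For a protein found in both compartments, I would have to measure it in germ cells and compare germline-only depletion with depletion in single somatic tissues. The evidence for that leak comes from one target and other labs' results are mixed, so anyone with such a protein should check it by imaging their own strain.

My enzyme, however, is absent from germ cells over the entire treatment. Any TIR1 there has no target to remove. The ordinary experiment will answer the question, so I will proceed as follows.

1. I will synchronize the tagged strain with and without TIR1, along with an untagged strain carrying TIR1, and split each between K-NAA and plain plates at hatching.

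2. I will confirm loss of hypodermal GFP using fixed imaging settings. The fraction remaining is (test − background)/(reference − background), where untagged worms supply the background and tagged worms without TIR1 supply the reference.

3. I will include untreated TIR1 animals in that measurement, because the driver can cause some degradation without auxin.

4. I will stain nuclei and count distal germ cells blind to treatment, matching animals by developmental stage in case depletion slows growth.

5. I will check that neither the tag alone nor auxin in untagged animals produces the defect, and repeat with independently grown populations.

If those controls hold, I will write that the enzyme acts in the soma to support germ cell numbers. The effect could be indirect, and I will leave its mechanism open. A germline driver cross would add nothing to that conclusion.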